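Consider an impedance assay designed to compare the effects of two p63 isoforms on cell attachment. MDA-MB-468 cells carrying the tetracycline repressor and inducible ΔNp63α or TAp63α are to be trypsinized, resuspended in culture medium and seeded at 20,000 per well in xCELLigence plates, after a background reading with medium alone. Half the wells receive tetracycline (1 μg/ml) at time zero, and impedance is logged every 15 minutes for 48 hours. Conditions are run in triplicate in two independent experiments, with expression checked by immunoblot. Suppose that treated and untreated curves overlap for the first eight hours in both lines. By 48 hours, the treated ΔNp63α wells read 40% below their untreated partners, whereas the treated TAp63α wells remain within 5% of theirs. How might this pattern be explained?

I start from what impedance reflects: how many cells cover the electrodes, how far they spread and how tightly they adhere. Since induction begins at seeding, p63 and its targets need hours to accumulate. The early overlap therefore suggests comparable seeding and initial attachment, but says little about whether cells already expressing p63 would attach normally.

Could tetracycline itself cause the later fall? It can inhibit mitochondrial translation and slow growth, but 1 μg/ml is a modest dose, and it would need to cut the signal by 40%. The TAp63α cells share the parental background, receive the same dose and move by no more than 5%. A drug sensitivity that large in just one derivative seems unlikely, so I would set this aside.

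I also ask whether a lower signal must mean weaker attachment. Here the alternatives are substantial, because over 48 hours reduced proliferation or cell death could contribute much of a 40% gap. I would not translate the figure into 40% of cells detaching.

Provided the immunoblots confirm comparable induction, my reading is an isoform-specific effect: as ΔNp63α accumulates, it changes gene expression so that cells cover or grip the surface less, while TAp63α has little net effect. Rounding and detachment, perhaps with slower growth, would explain the pattern well. Imaging and viable counts of attached and floating cells at 48 hours would separate those contributions.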